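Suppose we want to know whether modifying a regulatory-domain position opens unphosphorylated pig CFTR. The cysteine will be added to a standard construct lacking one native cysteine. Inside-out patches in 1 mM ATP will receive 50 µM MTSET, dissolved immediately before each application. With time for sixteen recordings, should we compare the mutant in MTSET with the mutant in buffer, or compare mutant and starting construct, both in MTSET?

MTSET hydrolyzes quickly, but dissolving it just before use answers that concern.

The more consequential feature is that the first design trusts a standard construct to do nothing. Engineered stocks have traits beyond those they were built for, and an experiment takes the credit for any that its controls miss. Mice carrying Vgat-FlpO, a tool for targeting inhibitory neurons, can seize after surgery without any deliberate neuron killing, possibly because of the insertion. Overlooking this inflates the epilepsy attributed to neuron loss.

Here the construct is the mouse line, and the added cysteine is the intervention. A buffer control can show that MTSET acts, but cannot show where. Human C832A-CFTR can gain two- to threefold in current from MTSET with no cysteine added, probably through native ones, and 50 µM MTSES can inhibit it irreversibly. If the pig construct behaves similarly, an irrelevant position would appear to open the channel. That remains a suspicion to test, particularly as results for the human channel vary between laboratories.

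Choose the second design, and run the starting construct first. Record a three-minute baseline, apply MTSET until current levels off, wash with ATP present, and add 75 nM PKA. Divide leak-subtracted current after MTSET by baseline, and require a significantly larger ratio in the mutant, however well its rise survives washing.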